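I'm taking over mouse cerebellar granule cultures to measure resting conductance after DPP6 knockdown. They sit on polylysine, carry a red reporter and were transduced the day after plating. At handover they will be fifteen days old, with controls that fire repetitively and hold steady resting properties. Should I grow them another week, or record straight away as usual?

Taking the first available slot resembles judging a slow response before it has had time to appear. That mistake requires a system that is still on its way to responding. At days 8–10 these neurons are in that state, probably through immaturity, and DPP6 knockdown looks misleadingly weak.

Mine, however, will be fifteen days old, with two weeks of hairpin exposure and electrically stable controls. They will already be within the 14–18 day window that suits this measurement, so another week is unnecessary. I'll start at handover, alternate control and knockdown coverslips, and calculate conductance from small voltage steps near rest.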